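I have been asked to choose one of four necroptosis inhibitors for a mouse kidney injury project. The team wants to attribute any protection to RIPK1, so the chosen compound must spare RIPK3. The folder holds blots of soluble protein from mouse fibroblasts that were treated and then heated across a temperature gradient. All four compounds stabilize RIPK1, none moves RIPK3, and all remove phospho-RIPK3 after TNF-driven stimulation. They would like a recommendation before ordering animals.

I should test all four on recombinant mouse RIPK3 before choosing, because any of them could still be a dual inhibitor. Even GSK′872, which binds and inhibits purified RIPK3, leaves the endogenous protein's melting curve overlapping with vehicle at 20 µM. Repeating the blots with it would give me no usable control. The phospho-RIPK3 loss cannot help either, since blocking RIPK1 upstream is enough to cause it.

First, I will obtain both mouse kinase domains and melt about 6–12 µg protein in 25 µl with SYPRO Orange, from 25 to 80 °C at 1 °C per minute. Each candidate gets a threefold dilution series from 30 µM, alongside vehicle and, for RIPK3, 30 µM GSK′872.

Next, I will cut each trace after its peak, fit a Boltzmann sigmoid for Tm and subtract the vehicle value. Fitting ΔTm = ΔTmax × C/(K + C) against concentration C gives K. This is only an apparent affinity and can exceed the enzymatic IC50 more than tenfold, so I won't base doses on it.

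Then I will confirm by ADP detection, starting with 10 nM RIPK3 or 200 nM RIPK1 and 10 µM ATP for four hours. Wells with 1 µM GSK′872 will define complete RIPK3 inhibition.

The cellular assay remains useful for RIPK1. I will verify the finalist beside Nec-1s, treating at 20 µM for one hour and heating for three minutes across 44–52 °C.

I can recommend a compound that engages RIPK1 and neither shifts nor inhibits purified RIPK3, provided GSK′872 does both. It probably spares the RIPK3 kinase domain, whereas a dual inhibitor would leave any kidney protection ambiguous.

The missing cellular shift is unexplained and rests on limited blot evidence, so I would still pursue any reproducible RIPK3 shift in our cells.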